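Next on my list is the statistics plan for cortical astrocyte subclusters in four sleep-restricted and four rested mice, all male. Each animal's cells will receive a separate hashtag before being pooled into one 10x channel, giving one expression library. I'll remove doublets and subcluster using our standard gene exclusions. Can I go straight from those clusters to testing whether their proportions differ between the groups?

Pooling usually raises the fear of losing replication, but the tags give me four identifiable animals per group.

I do have to ask whether processing could draw the cluster boundaries, since groups prepared separately can be told apart by their preparation alone. With a library per condition, Cmss1 and Cdk8 can be elevated in just one and create a spurious state. There I would exclude them with Gm42418 and Malat1, and hunt for other genes shifting alike in unrelated cell types.

Here all eight of my mice will share one library, and I can balance the groups across the dissociation and tagging done before pooling. They go through the same capture, amplification and sequencing, so a library-wide excess falls on rested and restricted cells alike. I'll keep the standard exclusions, cluster all the astrocytes together, calculate each mouse's subcluster proportions, and compare the groups with the animal as the replicate.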